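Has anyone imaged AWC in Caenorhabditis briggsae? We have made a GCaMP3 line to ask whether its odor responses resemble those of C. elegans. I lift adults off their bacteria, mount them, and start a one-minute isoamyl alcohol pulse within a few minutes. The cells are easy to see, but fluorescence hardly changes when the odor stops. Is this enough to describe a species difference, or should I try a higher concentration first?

Vary the time off food before doing either. Even wild-type C. elegans adults can give a flat average under your protocol, because their familiar AWC removal response can require prior food deprivation. Stronger odor is unlikely to rescue it. Labs have had mixed results on this, and it may not carry over to C. briggsae, so test it in both species.

Put separate groups on unseeded plates for 0, 15, 30, 60 and 120 minutes, with at least ten animals per condition. Log the full time from leaving bacteria to stimulation, and match it between species. Include starved wild-type C. elegans in each session. Their response confirms odor delivery and imaging, although it cannot validate your new transgene.

Using a fixed baseline, calculate (F − F₀)/F₀ and compare individual peaks and means with buffer-only switches at each interval. This accounts for noise and any spontaneous activity that starvation brings on.

If C. briggsae responds after deprivation, your flat traces reflected feeding state. If it stays flat while C. elegans responds, verify your line's indicator before pursuing a species difference.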